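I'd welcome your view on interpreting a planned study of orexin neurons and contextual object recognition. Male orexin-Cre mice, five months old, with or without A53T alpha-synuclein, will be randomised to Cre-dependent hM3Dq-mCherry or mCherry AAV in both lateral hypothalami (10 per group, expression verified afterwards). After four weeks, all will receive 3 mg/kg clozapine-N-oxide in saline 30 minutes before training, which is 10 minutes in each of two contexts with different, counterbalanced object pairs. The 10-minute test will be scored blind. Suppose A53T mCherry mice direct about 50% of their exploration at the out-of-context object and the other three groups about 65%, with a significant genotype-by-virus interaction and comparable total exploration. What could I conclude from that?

Clozapine-N-oxide is partly converted to clozapine in mice, and at 3 mg/kg this could affect arousal or memory independently of hM3Dq. Here, though, every mouse receives the same dose. To explain the improvement, the drug would have to act differently in two randomised groups of A53T mice that differ only in whether they express the receptor, and that points back to hM3Dq. Comparable total exploration also argues against sedation or hyperactivity producing the scores, so the drug does not undermine the comparison.

With 50% representing chance, the A53T mCherry mice show no preference for the out-of-context object, whereas 65% indicates that the other groups remember which object belonged where. The significant interaction supports an effect of hM3Dq that depends on genotype, with a gain of about 15 percentage points in A53T mice and little change in mice without the transgene. Counterbalancing and blind scoring make object preference and observer bias unlikely explanations. Report the direct comparison between the two A53T groups with its confidence interval, along with each group's comparison against chance.

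You could conclude that, under these conditions, five-month-old male A53T mice have impaired contextual object recognition, and that chemogenetic activation of orexin neurons before training restores performance to about the control level. Since the activation lasts for hours, it could be helping encoding, early consolidation or, if the test follows soon afterwards, retrieval.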